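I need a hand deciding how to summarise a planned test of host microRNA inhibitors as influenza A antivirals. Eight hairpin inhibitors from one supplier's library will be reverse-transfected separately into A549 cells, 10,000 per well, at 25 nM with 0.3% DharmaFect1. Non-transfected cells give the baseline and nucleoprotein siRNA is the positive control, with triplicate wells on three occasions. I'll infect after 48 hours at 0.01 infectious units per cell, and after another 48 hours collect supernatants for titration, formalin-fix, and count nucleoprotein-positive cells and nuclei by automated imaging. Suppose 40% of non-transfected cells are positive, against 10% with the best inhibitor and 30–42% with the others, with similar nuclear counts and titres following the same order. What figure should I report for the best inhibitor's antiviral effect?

A fall from 40% to 10% positive cells is a 75% reduction. Your baseline cells receive neither lipid nor synthetic RNA, so it is reasonable to ask whether transfection itself suppresses the virus through stress or interferon induction. The other seven inhibitors answer that, because they share the reagent, dose and hairpin chemistry, yet leave 30–42% of cells positive. Any effect common to transfection is therefore small beside your hit. Even using those wells as the baseline gives a reduction of about 67–76%. Similar nuclear counts argue against cell loss, and the matching order of titres supports a real fall in virus production.

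Normalise within each occasion and calculate the mean and confidence interval from those three values, giving the titre change separately. Report that the best inhibitor reduced the proportion of nucleoprotein-positive cells by about 75% relative to non-transfected cells (10% versus 40%, or fourfold) at 48 hours after infection.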